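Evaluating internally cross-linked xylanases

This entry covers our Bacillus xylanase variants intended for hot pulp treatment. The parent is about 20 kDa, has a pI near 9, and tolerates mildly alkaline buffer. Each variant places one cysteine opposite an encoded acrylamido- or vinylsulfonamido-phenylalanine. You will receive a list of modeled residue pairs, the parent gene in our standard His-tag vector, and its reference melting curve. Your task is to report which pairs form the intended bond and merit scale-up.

A quick nickel preparation could wrongly condemn a useful pair, because His-tagged proteins bearing these electrophiles can emerge as dimers and oligomers even when the site is sound.

1. Build the variants without the tag. This matters most, since proteolytic removal cannot separate chains that have already joined elsewhere.
2. Capture on a cation exchanger in low salt at pH 6.0 and elute with increasing NaCl. This basic enzyme should bind, and mild acidity should restrain its thiol.
3. Examine fractions by SDS-PAGE, because amber-truncated chains may copurify.
4. Concentrate and incubate overnight near pH 8.5, so that slow staples are not scored as failures.
5. Return to neutral buffer, record any dimer, and remove it by size exclusion so that it does not distort the assays.
6. Treat a sample with iodoacetamide and measure its mass. Closure is mass-neutral, whereas unreacted cysteine gains 57 Da. If much remains open, try chloroacetamido-phenylalanine at that pair.
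7. Measure melting temperature and xylan hydrolysis, since closure guarantees neither stability nor activity.

This precaution comes from myoglobin alone. To check it for xylanase, prepare one variant with and without the tag and compare gels.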